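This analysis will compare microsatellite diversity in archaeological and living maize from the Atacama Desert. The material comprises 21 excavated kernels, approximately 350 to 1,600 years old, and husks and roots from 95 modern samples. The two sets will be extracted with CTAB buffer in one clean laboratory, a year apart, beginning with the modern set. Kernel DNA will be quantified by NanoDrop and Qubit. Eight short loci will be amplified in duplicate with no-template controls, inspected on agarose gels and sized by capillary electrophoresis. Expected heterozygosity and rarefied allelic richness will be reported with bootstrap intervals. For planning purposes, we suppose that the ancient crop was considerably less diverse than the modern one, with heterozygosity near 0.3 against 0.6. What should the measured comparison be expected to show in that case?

My first concern is that modern maize goes through the laboratory first, and its intact DNA could outcompete degraded kernel DNA. No-template controls would reveal contaminated PCR reagents but miss contamination during extraction, and neither NanoDrop nor Qubit identifies the source of DNA.

How much would it take? If modern alleles replaced a tenth of the ancient calls, I estimate heterozygosity would rise from 0.3 to roughly 0.36. Erasing the gap would require replacing most calls. That seems unlikely after a year's interval in a clean laboratory, particularly since extreme dryness preserves DNA well and the loci are short. Sporadic contamination should also produce discordant duplicates or extra peaks, and extraction blanks would be a cheap additional check.

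I also wonder about allelic dropout. It makes heterozygotes look homozygous, but expected heterozygosity depends on pooled allele frequencies, which change little unless dropout strongly favours certain alleles. Duplicates limit this further, and any remaining bias would probably widen the gap slightly.

I therefore expect the comparison to recover the difference, with ancient heterozygosity near 0.3, modern near 0.6, and lower rarefied allelic richness in the kernels. The ancient interval will be wider with only 21 specimens, but a gap this large should be evident.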